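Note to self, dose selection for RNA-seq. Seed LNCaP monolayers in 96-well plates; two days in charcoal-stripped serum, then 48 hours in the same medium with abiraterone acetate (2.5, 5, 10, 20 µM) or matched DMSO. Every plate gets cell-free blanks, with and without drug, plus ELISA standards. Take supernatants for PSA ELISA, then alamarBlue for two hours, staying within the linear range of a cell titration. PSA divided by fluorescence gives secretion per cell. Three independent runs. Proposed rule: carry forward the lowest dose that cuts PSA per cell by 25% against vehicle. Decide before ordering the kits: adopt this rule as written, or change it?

Dividing PSA by alamarBlue fluorescence gives secretion per cell only if a treated cell reduces as much resazurin in two hours as a vehicle cell does. Is that safe to assume after 48 hours of abiraterone acetate?

Androgen receptor signalling regulates metabolism in LNCaP cells, and at these micromolar concentrations the drug may also affect steroid-metabolising enzymes, mitochondrial activity and redox balance. Resazurin reduction depends on reductases and their supply of reducing equivalents, so fluorescence per cell could move with dose. I cannot say how far or in which direction.

Would the planned controls notice? Matched DMSO handles the solvent, and cell-free blanks with drug handle direct fluorescence or chemical reduction of the dye. The titration shows that signal is proportional to number for cells in one metabolic state. None tests whether the drug changes signal per living cell, and three independent runs would simply repeat any such bias.

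The size needed to mislead is modest. A one-third rise in fluorescence per cell would produce the whole 25% apparent cut with secretion unchanged. Conversely, a 25% fall would completely hide a real 25% cut. Since the rule picks the first dose across a threshold, even a smaller shift could send the wrong concentration to sequencing.

What about the numerator? Stripped serum lowers baseline PSA, leaving less to suppress, but both arms share that medium, and the standards and blanks will show whether the readings are quantifiable. That does not call for a separate experiment.

Validating alamarBlue at every dose would require an independent cell count, so it is simpler to use that count as the denominator. Because LNCaP cells detach easily, it should be obtained without washing, by adding Hoechst to the medium left after sampling and imaging the same wells.

Change the rule before ordering. Keep the doses, the three runs and the 25% threshold, replace alamarBlue with a count of intact nuclei, and carry forward the lowest dose that cuts PSA per counted cell by that amount against vehicle.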